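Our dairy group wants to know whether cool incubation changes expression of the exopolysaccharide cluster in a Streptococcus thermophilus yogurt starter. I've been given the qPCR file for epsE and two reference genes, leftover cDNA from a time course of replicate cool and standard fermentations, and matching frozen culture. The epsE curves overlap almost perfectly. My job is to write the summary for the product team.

A quick "cooling has no effect on the cluster" would turn one gene's flat line into a verdict on a dozen or so that nobody measured. Other transferase genes could be falling while export genes rise, even on a shared transcript. I don't know that they are, and evidence on how often this happens is sparse, but I have cDNA to find out.

I'll order primers inside every eps gene, covering regulation, sugar transfer, polymerization and export, and check their efficiencies. At each time point, ΔCq is the gene's Cq minus the reference mean, and standard ΔCq minus cool ΔCq gives its log2 fold change. Each gene gets its own curve and intervals, next to polysaccharide per cell and acidification rate.

A mixed model with gene, temperature and time fully crossed, and fermentation and RNA sample as random effects, will test whether the temperature response depends on the gene.

I'll say "no effect" only if all the intervals rule out a meaningful shift. Today's summary reads: "No change was detected in epsE. The remaining genes may differ and are being assayed."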